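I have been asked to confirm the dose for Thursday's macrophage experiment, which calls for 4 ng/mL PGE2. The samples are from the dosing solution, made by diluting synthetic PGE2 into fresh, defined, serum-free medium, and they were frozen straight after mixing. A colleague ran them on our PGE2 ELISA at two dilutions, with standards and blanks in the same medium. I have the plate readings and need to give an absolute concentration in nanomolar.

Can I take an absolute number from this kit? With activated macrophage supernatants I would want isotope-dilution LC-MS/MS, because ELISA can read high, probably by detecting other cyclooxygenase products. Labs differ on that, so I would check paired aliquots. But this solution has never touched cells, and synthetic PGE2 is the only prostaglandin that went in. The ELISA will do. I'll check the blanks, interpolate the in-range wells, multiply by their dilution factors, and convert at 2.84 nM per ng/mL.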